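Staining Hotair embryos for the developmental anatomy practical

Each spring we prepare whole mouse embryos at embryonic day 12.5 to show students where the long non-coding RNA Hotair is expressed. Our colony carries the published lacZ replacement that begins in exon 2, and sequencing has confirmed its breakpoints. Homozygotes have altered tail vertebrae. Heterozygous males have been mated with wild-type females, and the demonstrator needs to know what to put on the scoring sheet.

1. Match the allele to its record. Replacing nearly all of Hotair from exon 1 can give the skeletal phenotype without a working reporter, even with the promoter intact. Our allele keeps the first exon and intron and is known to report faithfully, so that concern does not apply.
2. Stain heterozygotes as usual, including wild-type littermates to reveal background and a proven lacZ line to check the reagents.
3. List the tail bud and genital tubercle as expected sites, because this allele follows the RNA there. No redesign is needed.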